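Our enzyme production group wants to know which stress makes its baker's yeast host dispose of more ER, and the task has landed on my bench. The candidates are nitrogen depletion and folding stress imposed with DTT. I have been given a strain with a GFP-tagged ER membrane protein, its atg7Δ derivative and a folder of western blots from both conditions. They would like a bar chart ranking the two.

I need to see the ER arrive in the vacuole. A free GFP band requires both arrival and digestion, and 8 mM DTT is enough to block vacuolar protease activity in this yeast. Reporter could pile up there uncut while the blot scores it as never having left. The folder might therefore point to the wrong winner.

Autophagosome counts in a fusion mutant would suit fission yeast. In Saccharomyces, though, DTT produces ER whorls that the vacuole takes up directly, so I would miss that traffic too.

1. I will introduce a red vacuole lumen marker into both strains and confirm that it still marks the vacuole under each stress.
2. I will divide each culture among ordinary medium, medium with 10 mM DTT and medium lacking nitrogen. All measurements will share time points, beginning at 12 hours.
3. I will photograph both channels with constant settings. Uncleaved GFP still fluoresces, so this works even if the proteases are idle.
4. I will outline cells and vacuoles, remove background and compute R = vacuolar GFP / whole-cell GFP. Each bar will show R(treated) − R(untreated).
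5. Since R has not been validated and shifts with vacuolar pH, I will check the order by looking for ER membranes inside vacuoles by electron microscopy.
6. I will blot parallel samples and plot processing in a separate panel.
7. I will interpret atg7Δ according to the treatment. Starvation-driven turnover should disappear, whereas whorl uptake needs no Atg7. Continued delivery under DTT would not mean that the control failed.

The group will get a ranking based on delivery. If DTT delivers more while releasing less GFP, I will flag impaired breakdown as the suspected reason. I cannot rescale the old blots, because there is no accepted correction, and any other dose or duration will need its own comparison.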